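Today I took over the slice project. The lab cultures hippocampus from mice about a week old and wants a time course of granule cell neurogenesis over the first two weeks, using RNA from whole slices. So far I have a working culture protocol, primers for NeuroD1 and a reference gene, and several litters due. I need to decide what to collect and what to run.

Each Ct will come from all the cells in a pool, so it reflects neurogenesis only if the transcript stays tied to newly forming neurons. In culture, NeuroD1 mRNA can sit near baseline for 15 days while production falls about 90%. Perhaps maturing cells fail to turn it off, though that is untested. I cannot count on glial growth to dilute it either.

1. The target matters most. I will order DCX primers, adding Hes5 for stem cell-maintaining Notch signaling if RNA permits.

2. My baseline must be freshly cut tissue, since a recovery week would hide most of the fall. Further harvests will be on days 1, 3, 7 and 15, with four to six slices per pool.

3. With ΔCt defined as target Ct minus reference Ct, the percentage remaining is 100 × 2^−(ΔCt − mean day 0 ΔCt). Both genes should roughly halve by day 3 and later reach 20–30%. Neuron production falls further, so I will not present these as rates.

4. Sister slices will get 48 hours of BrdU starting on day 0 or day 7, then 14 more days in culture before I count BrdU/Prox1 double-positive cells per dentate area. Daily POMC-eGFP imaging at fixed exposure, with background subtracted, would also serve. Any transcript that stays level while these fall is out.

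5. I will check normal development with fresh age-matched tissue, bleaching with slices never previously imaged, and progenitor death with activated caspase-3 staining.

6. Any treatment means validating again. Anti-inflammatory drugs can pull DCX and the reporter apart, so an apparent rescue needs counts of newborn cells.

My expected values rest on thin evidence, from interface cultures moved to serum-free medium on day 5 and normalized only to S12. The sister slices will tell me whether the markers work under our conditions.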